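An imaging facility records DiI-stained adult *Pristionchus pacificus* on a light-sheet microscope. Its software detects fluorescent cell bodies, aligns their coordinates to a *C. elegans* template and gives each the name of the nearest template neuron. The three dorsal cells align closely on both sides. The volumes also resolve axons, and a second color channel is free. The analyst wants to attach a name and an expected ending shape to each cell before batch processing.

Each detected point arises from two things, a neuron's position and its ability to take up dye, and the second can evolve independently of the first.

1. Idealize the neighborhood as ADF, ASK, ADL and ASI at positions 1 through 4.
2. Uptake in *C. elegans* selects positions 2, 3 and 4. In *P. pacificus*, it most likely selects 1, 2 and 3.
3. Alignment absorbs this translation. A close fit is therefore compatible with three wrong names.
4. Fixing the offset requires evidence independent of uptake. ADL supplies it, because its axon alone bypasses the amphid commissure, joins the nerve ring laterally and branches dorsally and ventrally.
5. If that axon belongs to filled cell k, counted from the front, filled cell i occupies position i + 3 − k, assuming no gaps. Here, expect k = 3, giving ADF, ASK, ADL.

Constrain the software accordingly, and verify in the spare channel that DiO marks the third cell. Then assign the first cell two cilia on a bulbous base, and the others one cilium each. ADF remains a provisional name, which you can check against *Ppa-odr-7* expression.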